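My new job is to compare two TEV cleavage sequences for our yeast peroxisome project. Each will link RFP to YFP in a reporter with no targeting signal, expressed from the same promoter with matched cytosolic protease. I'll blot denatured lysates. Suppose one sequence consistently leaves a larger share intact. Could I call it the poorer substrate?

This resembles the import race, where intact protein is taken to have reached shelter. An enzyme carried in with its substrate would spoil that reading, and TEV probably does enter peroxisomes on tagged reporters, making fast and slow tags look alike.

For that to happen, the reporter has to be imported. Mine have no signal, so both remain in the cytosol with the protease. I am also asking about cleavage itself, which is what the bands record.

I'll run the blot as planned, probe for RFP, and divide the intact signal by intact plus cleaved. A reproducibly higher fraction means that sequence is cut less efficiently in these cells.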